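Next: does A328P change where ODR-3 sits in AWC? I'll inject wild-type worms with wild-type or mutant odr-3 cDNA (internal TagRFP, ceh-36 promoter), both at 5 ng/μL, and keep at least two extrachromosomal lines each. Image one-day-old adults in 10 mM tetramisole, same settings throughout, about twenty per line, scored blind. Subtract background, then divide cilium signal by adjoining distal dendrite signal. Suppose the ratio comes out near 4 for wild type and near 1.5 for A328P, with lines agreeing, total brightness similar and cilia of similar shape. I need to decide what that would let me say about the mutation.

That result would let me say that A328P reduces the enrichment of tagged ODR-3 in AWC cilia relative to the distal dendrite, from about fourfold to about 1.5-fold. The mutant still reaches the cilium but is much less concentrated there.

Could variable expression from the arrays explain it? Excess protein might saturate ciliary targeting and back up into the dendrite, but the mutant would have to be expressed at a consistently higher level. Total brightness is similar and independent lines agree, so that explanation doesn't fit. Similar brightness also argues against simple loss of protein, and similar cilium shape rules out a gross structural change as the cause. The tag, promoter, anaesthetic and endogenous ODR-3 are common to both groups, and scoring is blind.

The ratio doesn't distinguish reduced entry from poorer retention, so I'll word the conclusion in terms of distribution. I'll plot individual animals by line, show cilium and dendrite intensities alongside the ratios, and write: "A328P impairs ciliary enrichment of ODR-3 in AWC."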